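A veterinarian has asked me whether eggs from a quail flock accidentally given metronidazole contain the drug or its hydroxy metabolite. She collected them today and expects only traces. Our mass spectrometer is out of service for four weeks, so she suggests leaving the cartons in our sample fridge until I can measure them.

That wait could turn traces into negatives. In hens' eggs, a refrigerated month removes roughly three fifths of metronidazole and three quarters of hydroxymetronidazole, while −20 °C preserves both for that long. I will homogenise these eggs and freeze single-use tubes this afternoon, since freezing later saves only what remains. The evidence is limited even for hens, and quail eggs may differ. I will ask another laboratory to assay portions now and after frozen storage, then divide the later result by the first to check retention.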